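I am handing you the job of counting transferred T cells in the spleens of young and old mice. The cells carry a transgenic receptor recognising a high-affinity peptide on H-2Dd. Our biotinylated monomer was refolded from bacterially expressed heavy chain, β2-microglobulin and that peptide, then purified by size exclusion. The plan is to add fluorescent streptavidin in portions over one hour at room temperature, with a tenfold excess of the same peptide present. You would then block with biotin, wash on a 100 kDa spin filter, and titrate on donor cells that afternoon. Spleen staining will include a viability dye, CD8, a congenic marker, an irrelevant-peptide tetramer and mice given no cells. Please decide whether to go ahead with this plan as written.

Before taking this on, I want to work out whether the reagent could fail or make us count the wrong cells, especially in a way that differs with age.

An hour at room temperature could let an unstable complex lose its peptide. Here, though, the peptide binds tightly, the monomer has been purified by size, and the excess peptide is identical, so any exchange preserves specificity. Adding streptavidin in portions keeps monomer in excess early on and favours full occupancy, while biotin blocks any remaining sites.

Free peptide could load onto H-2Dd on cells and stimulate the T cells, lowering their receptor levels. However, it passes easily through a 100 kDa filter, which retains the much larger tetramer, so your wash deals with that. Titrating on donor cells the same afternoon will show whether the finished reagent works.

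The more interesting concern comes from what I know of this allele. H-2Dd binds Ly49 receptors, notably Ly49A, largely regardless of which peptide it carries, and bacterial expression does not prevent this. The strength of binding depends partly on the species of β2-microglobulin. Ly49 receptors occur on natural killer cells and on a subset of CD8 T cells that tends to expand with age. A CD8 and tetramer gate alone could therefore overcount in old mice.

But your panel does not rely on that gate alone. Host cells binding through Ly49 will lack the donor congenic marker, as will host T cells that really recognise the peptide. The irrelevant-peptide tetramer reports binding unrelated to the antigen, and the mice given no cells show how much background reaches the final gate. The viability dye removes sticky dead cells. Even if some donor cells acquire Ly49, they are still transferred cells and belong in the count.

None of these concerns gives me a reason to alter the preparation or the panel, and I am confident the design can answer your question. I will go ahead as written, counting live CD8 cells that carry the donor marker and confirming their specificity with the tetramer.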